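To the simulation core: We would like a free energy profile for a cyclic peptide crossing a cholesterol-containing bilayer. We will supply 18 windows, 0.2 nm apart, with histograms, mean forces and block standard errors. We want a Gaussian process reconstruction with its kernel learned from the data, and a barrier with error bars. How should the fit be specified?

Thank you for the details. The main decision is which quantities to dictate and which to estimate, because estimates shift to make up for anything dictated wrongly. Memory researchers meet this when they preset how many spots in a picture attract remembered positions: with too few, the fitted spots land in the wrong places.

Your standard errors would be the natural thing to dictate. They describe sampling alone, however, while the residuals also contain kernel mismatch and unmodelled correlations. Given too little noise, the fit shortens its length scale to follow these, and you could get false dips and an unreliable barrier.

We would therefore infer two noise variances with the kernel, one for histogram free energies and one for mean forces. Put broad normal priors on the logarithms of both noise levels, the amplitude and the length scale. Marginalise the window offsets, add the log priors to the leave-one-out score, and run four No-U-Turn chains. Require R̂ below 1.01 and effective sample sizes above 200, then combine profiles and uncertainties across draws. Your standard errors serve as a comparison, and the inferred noise will probably be larger.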